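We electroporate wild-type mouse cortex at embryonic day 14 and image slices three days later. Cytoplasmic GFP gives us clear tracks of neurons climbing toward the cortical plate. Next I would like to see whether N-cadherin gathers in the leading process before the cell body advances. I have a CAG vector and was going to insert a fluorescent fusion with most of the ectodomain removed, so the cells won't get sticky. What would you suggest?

Take the cytoplasmic tail off too. Your proposed fusion has the architecture of a dominant negative, probably because spare tails draw catenins away from native N-cadherin. Neurons could look healthy yet go nowhere. Overexpressing the intact protein can also stop them.

Build the insert in this order: signal peptide, prodomain, extracellular repeats EC1 and EC5, transmembrane segment, the few charged residues following it, and mCherry. With EC2–EC4 and the tail gone, it should ride passively beside endogenous cadherin.

The design has only modest support, from zebrafish neurons after heat-shock induction, and CAG is constitutive. Check departure, speed and direction in your brightest cells against neighbors without reporter, using your original construct as a disruption control. Verify that the reporter colocalizes and co-immunoprecipitates with full-length N-cadherin bearing another tag, and add a membrane label to identify surface signal.

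Then measure the fraction of total fluorescence in each cell's front, middle and rear thirds, keeping pauses separate from elongation. Treat this as a proxy, since exact native distribution calls for a knock-in.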